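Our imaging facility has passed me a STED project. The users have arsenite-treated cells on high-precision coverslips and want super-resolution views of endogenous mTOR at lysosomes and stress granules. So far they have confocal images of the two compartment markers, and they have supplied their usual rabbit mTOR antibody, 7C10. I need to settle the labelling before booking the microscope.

I should label parallel coverslips with different mTOR antibodies, pairing 7C10 with LAMP1 for lysosomes and Santa Cruz sc-1549-R with G3BP1 for granules. Both are rabbit, so one secondary would confuse them on a shared sample. Using only their usual antibody could give me beautifully resolved granules that look falsely empty, because each antibody reveals a different pool. Sharper optics cannot recover unlabelled protein. The distinction has only qualitative support, so I'll first check both stains by confocal in their cells, alongside an mTOR knockdown.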